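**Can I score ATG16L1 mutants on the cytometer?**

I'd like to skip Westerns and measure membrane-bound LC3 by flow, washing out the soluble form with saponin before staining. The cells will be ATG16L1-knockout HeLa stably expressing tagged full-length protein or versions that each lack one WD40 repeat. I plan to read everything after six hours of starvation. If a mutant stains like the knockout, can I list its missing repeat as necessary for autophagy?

**Best answer**

No. In reconstituted HeLa knockouts, removing one repeat essentially abolishes canonical LC3 lipidation, yet removing the entire WD40 domain permits it. A cytometer sees the same biology as a blot, so a dark sample could condemn a repeat that lipidation can do without.

Add a whole-domain deletion, along with parental and knockout tubes. That deletion delays induced autophagy by hours and cuts basal long-lived protein degradation to about the knockout level, which your single reading could miss. Sample at 0, 1, 3, 6, 9 and 12 hours of starvation. Your cytometer can measure turnover too: label with azidohomoalanine, chase in excess methionine, click on TAMRA alkyne and compare untreated lines. More retained signal means less degradation.

Results differ between labs, so keep one blot to check your lines, probing ATG16L1 and LC3-II at 0, 1 and 6 hours, with and without bafilomycin. Expect the repeat mutants to fail and the domain deletion to respond late. If they do, report those mutants as inactive and leave their repeats off your "necessary" list.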